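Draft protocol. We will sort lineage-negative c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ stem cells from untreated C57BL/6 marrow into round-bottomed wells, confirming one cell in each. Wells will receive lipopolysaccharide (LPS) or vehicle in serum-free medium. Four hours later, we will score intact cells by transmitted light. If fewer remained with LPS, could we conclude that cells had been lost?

Comments. Pairing a marker-defined population with a stressful stimulus raises the possibility that responders will drop out of the measurement. Stimulated macrophages, for instance, can burst and stop contributing to a well's fluorescence, hiding their own response. In mice, LPS lowers CD201 within four hours and mimics depletion, which is why such counts should use Sca-1 and report CD201 separately.

For that to happen, the marker must be read after exposure. Yours is read once, beforehand, and a cell that later loses it stays visible in its well. A lower count would indicate real loss in culture.

1. Keep CD201 in the sort.
2. Treat and score as drafted.
3. Compare the fractions of starting cells still intact.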